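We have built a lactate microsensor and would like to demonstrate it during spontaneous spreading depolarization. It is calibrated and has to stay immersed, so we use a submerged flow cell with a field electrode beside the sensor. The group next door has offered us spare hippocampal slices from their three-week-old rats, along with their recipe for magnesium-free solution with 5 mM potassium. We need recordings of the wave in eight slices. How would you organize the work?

Ask for mouse tissue, and make sure your cell carries solution along both faces of the slice. The rat slices would mostly give seizure-like events, in around 75% of cases, with little or no spreading depolarization (SD) despite their age or improved flow. You could end up demonstrating the sensor on the wrong event.

For mice, budget on SD in roughly 80% of slices with two-sided flow and 20% with flow over the top. Eight successes therefore take about 8/0.8 = 10 slices in the first arrangement and 40 in the second. The evidence is mainly from one laboratory, so try a few slices before fixing your schedule.

Use 350 μm horizontal slices at 32°C and 5–7 mL/min. Put both probes in CA3, where SD usually begins, and allow an hour. Assign a lactate signal to SD only when it accompanies a negative DC shift of a few millivolts and a brightening that advances at 3–4 mm/min.

If you can only get rats, apply potassium focally and describe the waves as evoked.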